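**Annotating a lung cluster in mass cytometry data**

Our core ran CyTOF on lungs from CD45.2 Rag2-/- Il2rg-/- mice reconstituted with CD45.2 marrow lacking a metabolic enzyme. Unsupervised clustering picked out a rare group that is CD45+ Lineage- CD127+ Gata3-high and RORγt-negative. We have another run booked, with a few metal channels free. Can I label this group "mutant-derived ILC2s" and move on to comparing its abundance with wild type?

Naming clusters by Gata3 and CD127 is customary, but it cannot establish donor origin on any instrument. These hosts can retain immature lung cells matching your cluster, and they share your donor's CD45 allele. Experience differs among labs, so examine your own untransplanted mice, conditioned like the recipients.

Give two spare channels to ST2 and CD25, which those host cells lack. Accept double-positive cells as donor ILC2s when they clearly exceed an essentially empty untransplanted control, using wild-type recipients as the positive reference. Leave marker-negative cells unassigned until a donor label resolves them.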